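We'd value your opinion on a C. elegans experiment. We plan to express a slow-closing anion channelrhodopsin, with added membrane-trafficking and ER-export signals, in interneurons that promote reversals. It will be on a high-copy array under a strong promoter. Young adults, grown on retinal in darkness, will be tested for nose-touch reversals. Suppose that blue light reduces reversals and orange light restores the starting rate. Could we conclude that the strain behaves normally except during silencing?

You could conclude that light reversibly changes its behaviour. The larger claim rests on an untested starting point, in a design that pairs enhanced delivery with a large dose. A protein that gets to its site more readily is needed in smaller amounts, and overshooting can impair cells while leaving them responsive to the switch.

In your worms, the signals and the array could make that combination. The starting reversal rate might already be low, fall further in blue light, and return to the same low value. You would then pass an impaired strain as normal and carry the error into later experiments.

This is a suspicion in worms, based on one fly circuit. There, trafficking-enhanced Aion disturbs larval nociception before illumination when expressed from 20×UAS, although the weaker 5×UAS vector is enough to silence. As the cause is unknown, I can't predict a safe copy number for you.

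Start with a low-copy array or single-copy insertion. Before any activating light, compare dark-grown, retinal-fed worms with non-transgenic and no-retinal controls, which they should match. If they differ, rule out light leaks and reduce expression. Go to the high-copy array only if the weaker strain starts out normal but silences poorly, and repeat the baseline comparison when you do.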